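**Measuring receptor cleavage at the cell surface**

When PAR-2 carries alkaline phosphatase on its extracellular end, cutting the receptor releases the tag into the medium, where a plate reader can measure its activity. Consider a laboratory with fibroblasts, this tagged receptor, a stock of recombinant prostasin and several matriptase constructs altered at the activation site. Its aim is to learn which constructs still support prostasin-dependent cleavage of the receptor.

The most consequential choice is how to supply prostasin. Adding it to the medium is convenient, but soluble prostasin can leave zymogen-locked R614Q matriptase at background while wildtype responds. Coexpressed, catalytically active, membrane-anchored prostasin lets the same mutant signal about as well as wildtype. Silence after adding protein therefore cannot establish that activation cleavage is required.

A wildtype control is especially uninformative in fibroblasts, where wildtype matriptase can release the tag without prostasin. R614Q still needs its partner.

1. Choose a full-length prostasin construct with an intact membrane-anchoring signal.
2. Cotransfect it with tagged PAR-2, HAI-1 and the matriptase variant. Equalize total DNA, and fix the amount of HAI-1, which restrains constitutive activity and preferentially inhibits cleaved matriptase.
3. Include wildtype, R614Q, catalytically dead S805A and no-matriptase groups. Combine each group and each test variant with empty vector, active prostasin and inactive S238A prostasin.
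4. Wash the cells 48 hours after transfection, add fresh medium without prostasin protein, and collect it four hours later.
5. Strip the remaining surface tag with 10 nM trypsin for 20 minutes, and collect this fraction separately.
6. Measure phosphatase activity in both fractions. Calculate released activity divided by stripped activity, then divide by the same ratio for the empty-vector control.
7. Confirm that R614Q increases release with active prostasin but not with S238A or vector. If it fails, troubleshoot before scoring the other variants.
8. Retest in this way any variant previously called inactive with soluble protein.

The zymogen is roughly 30-fold less active on peptide substrate and may need prostasin held in the same membrane. This explanation is unproven, because the delivery formats also differ in dose and exposure. The direct contrast rests on one mutant in HEK293 reporter cells, so check it in fibroblasts by including parallel wells given soluble protein. Finally, tag release does not reveal which protease cut the receptor, since the zymogen may activate prostasin or be stimulated by it.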